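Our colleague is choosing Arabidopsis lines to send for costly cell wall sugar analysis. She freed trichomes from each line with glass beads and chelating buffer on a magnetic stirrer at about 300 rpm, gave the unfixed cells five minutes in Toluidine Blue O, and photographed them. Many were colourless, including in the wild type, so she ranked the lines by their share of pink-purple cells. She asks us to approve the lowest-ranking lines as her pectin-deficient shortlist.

The trichomes were gently stirred but had only five minutes in dye, and the pale wild type fits that combination. Such a brief exposure works after vortexing, which probably injures cells and lets dye enter. Stirred trichomes mostly remain clear that early, yet become pink-purple given an hour. Her ranking may therefore put the least damaged lines at the bottom, whatever their pectin content, and the shortlist should wait.

She should prepare all lines with identical stirring and restain for 60 minutes in 0.01% dye, in closed tubes in darkness at room temperature. An hour is a starting point and not a proven minimum, so she should first follow the wild type and a few high- and low-ranking lines at 5, 30, 60 and 120 minutes. The time to use for everyone is one at which all have reached a plateau.

Each score must be divided by all trichomes examined, since dropping colourless cells would select for damage. Lines that still stain weakly deserve a check with Ruthenium Red, which is not visibly affected by the release method, before she pays for sugar analysis.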